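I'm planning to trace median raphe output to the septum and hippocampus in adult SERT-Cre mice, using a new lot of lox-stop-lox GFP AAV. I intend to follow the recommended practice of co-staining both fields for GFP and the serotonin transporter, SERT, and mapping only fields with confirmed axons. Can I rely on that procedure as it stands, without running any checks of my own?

A Cre-dependent vector can make GFP in cells that lack Cre, so you are right to identify the axons themselves. You can rely on fields confirmed that way, provided you check the staining as you score.

1. Use chicken anti-GFP at 1:1,000 with goat anti-SERT at 1:5,000 for 48 hours at 4°C.
2. Acquire 63×/1.4 confocal stacks at one Airy unit. Require SERT to accompany each fiber across consecutive planes, and verify that surrounding serotonin axons stain at that depth.
3. To learn whether your lot leaks, which co-staining alone cannot settle, inject several Cre-negative mice alongside the others. Match lot, dose, site, survival time and staining, and include fluorescent beads to verify placement.
4. Examine their injection sites, tracts and targets. Long green axons mean leak can contaminate the fields they reach. If well-placed injections consistently give local labeling or none, distant contamination by leak is unlikely, and SERT-negative fibers in your experimental mice point to weak staining or off-target Cre.

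Go ahead and map the confirmed fields, listing GFP-only fibers separately as unconfirmed.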